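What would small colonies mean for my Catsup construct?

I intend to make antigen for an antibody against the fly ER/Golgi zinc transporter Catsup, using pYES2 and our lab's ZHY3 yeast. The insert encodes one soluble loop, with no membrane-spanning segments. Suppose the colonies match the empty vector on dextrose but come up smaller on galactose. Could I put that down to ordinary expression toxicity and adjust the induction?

Yes, you could. There is a case in which that reading misleads people, but it involves the complete transporter. Full-length Catsup releases zinc from organelles, and the resulting cytosolic excess slows ZHY3 even though the strain takes up zinc poorly. With that construct, you would compare it with empty vector and look for rescue on 20 µM TPEN, a chelator, and for worsening on 3 mM ZnCl₂ before calling the protein nonspecifically toxic.

Your insert has nothing that spans a membrane, so its product cannot carry zinc across one. A slowdown on induction can therefore be read as toxicity unrelated to transport, and chelator plates would not change your next move.

Grow the culture to a useful density before inducing, take samples at several times after the switch to galactose, and check how much intact, soluble loop each contains. Keep an empty-vector culture alongside as your growth reference and blank lysate. Since you need antigen, choose the induction time that gives the best yield and accept some loss of growth.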